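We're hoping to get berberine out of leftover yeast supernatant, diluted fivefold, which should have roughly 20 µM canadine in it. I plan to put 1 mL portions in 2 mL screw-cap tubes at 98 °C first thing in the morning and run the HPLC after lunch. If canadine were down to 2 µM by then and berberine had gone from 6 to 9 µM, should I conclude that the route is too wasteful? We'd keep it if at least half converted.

No, those readings would be too early to judge. In yeast broth at 98 °C, berberine goes on forming long after most of the canadine has disappeared, and you should expect the same in dilute supernatant. For shake-flask cultures, a day and a half of heating gives about four times the product that 4 hours does.

In your example, 18 µM of canadine has gone and only 3 µM of new berberine has appeared. Much of the other 15 µM is recoverable with more heating, so allow about 36 hours and proceed as follows.

Start by measuring both compounds in the diluted, unheated supernatant. Make berberine standards that reach their combined concentration, which would be 26 µM with your figures.

Next, fill eighteen tubes with 1 mL each, leaving the same air space in all of them, and seal and weigh them. Take three as your zero-hour samples, and remove three from the heat at each of 4, 12, 24, 36 and 48 hours. The late samples matter because the time at which berberine plateaus hasn't been pinned down. Reweigh each cooled tube and correct its concentrations for any water lost, or evaporation will pass for extra product.

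At each time, subtract the starting berberine and divide by the starting canadine. A final reading of 18 µM, for instance, would mean (18 − 6)/20, or 60%, although skipping the subtraction would suggest 90%. Broths give net yields from about a third to 80%, so yours could land on either side of your cutoff.

Continue, with later samples if necessary, until berberine shows no increase beyond triplicate error across twelve hours. Only then should you write off what is still missing. If the best net yield is below 50%, drop the route for this supernatant. If it is 50% or more, keep it and use the shortest heating time that reached that maximum.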